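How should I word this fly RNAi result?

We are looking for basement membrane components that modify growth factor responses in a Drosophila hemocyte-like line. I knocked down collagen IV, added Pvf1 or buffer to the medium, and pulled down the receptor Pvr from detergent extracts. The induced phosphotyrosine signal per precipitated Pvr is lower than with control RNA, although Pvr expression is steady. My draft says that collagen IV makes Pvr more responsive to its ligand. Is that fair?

Best answer: That sentence could blame unresponsive receptors when there are simply fewer within the ligand's reach. Your extract contains Pvr from both the plasma membrane and internal compartments. If knockdown halved the exposed share, your ratio could drop by about half with every exposed receptor working normally.

Next time, plate extra wells for each RNA and give them no Pvf1, since stimulation can pull receptors inside. Label the intact cells with membrane-impermeable biotin, quench, lyse and collect on streptavidin. Normalize captured Pvr to a surface protein that the knockdown leaves stable. Check that cytosolic proteins stay out of the eluate and that unlabeled cells give no signal.

Within each repeat, express buffer-subtracted phospho/total (R), surface Pvr (S) and input Pvr (T) relative to control RNA. Calculate R/S, or R × T/S if expression moves, and then average. Show R and S too. A corrected value near one suggests that availability explains the drop, while a lower one supports weaker activation without proving direct regulation. Support for this index comes from one cultured receptor system, so let your own labeling establish whether Pvr moves at all.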